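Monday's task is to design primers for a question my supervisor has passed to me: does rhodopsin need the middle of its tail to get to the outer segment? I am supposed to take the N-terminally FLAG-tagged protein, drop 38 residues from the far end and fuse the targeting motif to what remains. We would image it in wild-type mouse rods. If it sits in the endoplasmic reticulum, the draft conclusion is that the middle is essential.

First I need to see where that cut lands. It is flush with the last transmembrane helix, so it takes the flanking lysine too. In wild-type rods, tailless rhodopsin carrying the motif is retained without that lysine, and roughly a third reaches the outer segment with it. As drawn, the experiment would have me blaming a whole stretch of tail for a failure that one residue partly repairs.

So I need four endings: nothing added, motif only, a short native stub containing the lysine, and lysine followed by motif. The stub matters because it tells me whether the lysine delivers anything unaided. For each rod, I'll divide outer segment FLAG signal by total FLAG signal, with full-length, untargeted and ER-resident references alongside.

I expect only the fourth ending to rescue. I'll word the claim for wild-type rods, since that construct stays mostly in the cell body when endogenous rhodopsin is absent.

I'm ordering primers for all four, with lysine plus motif against the stub as my main comparison.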